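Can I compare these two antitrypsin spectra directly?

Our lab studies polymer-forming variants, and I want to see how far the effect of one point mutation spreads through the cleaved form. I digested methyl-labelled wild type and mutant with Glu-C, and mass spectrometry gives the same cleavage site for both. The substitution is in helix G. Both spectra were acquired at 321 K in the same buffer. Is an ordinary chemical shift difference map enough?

Yes, make the ordinary map from the samples you have.

Glu-C causes trouble when its product stands in for something with a complete inserted strand, such as a heat-induced polymer subunit. Its P5–P4 cut removes four residues from that strand, creating shifts low in sheet A that are easily blamed on polymerisation. That comparison calls for chymotrypsin cleavage at P1–P1′, despite the poor yield.

Both of your proteins are cut at the same bond, however. Strand length is identical on the two sides of the subtraction, so the differences you measure follow from the mutation. Switching enzymes would spend labelled protein needlessly.

Copy the wild-type assignments to the closest mutant peaks first, and accept bigger moves where the structure makes them plausible, especially beside the substitution. For each methyl, work out Δδ = √[ΔδH² + (ΔδC/4)²]. Colour the structure by the values that exceed your uncertainty in peak position, and see how far they extend from helix G. State the shared cleavage site in your methods.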